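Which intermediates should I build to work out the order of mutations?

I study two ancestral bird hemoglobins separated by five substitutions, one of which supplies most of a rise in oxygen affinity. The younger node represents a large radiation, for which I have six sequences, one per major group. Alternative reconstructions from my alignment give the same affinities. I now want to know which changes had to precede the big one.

Best answer: One sequence per group leaves you unable to tell whether each group started with that residue. Later parallel gains could masquerade as a single ancestral event, so you might be ordering a step that never happened there. Your alternative reconstructions share this blind spot, however well their affinities agree.

Before building intermediates, sample densely inside every group, prioritizing early splits, and include near outgroups. Redo the phylogeny and ancestors, then check origins and posterior support for every differing site. Build paths from the revised older protein using the changes that remain or newly appear on that branch.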